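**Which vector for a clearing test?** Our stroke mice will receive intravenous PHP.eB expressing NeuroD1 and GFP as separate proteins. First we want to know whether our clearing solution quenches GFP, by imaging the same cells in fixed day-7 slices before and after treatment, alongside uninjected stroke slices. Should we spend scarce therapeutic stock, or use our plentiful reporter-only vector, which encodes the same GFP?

**Best answer:** Infarct autofluorescence is the obvious worry, but your uninjected slices will reveal that.

You would also be substituting a simpler vector for an active one, which misleads when the omitted part affects what you measure. After stroke, intravenous GFP alone can label many vessels while NeuroD1-GFP labels mostly neurons, so your test slices may well show different cells from your later ones.

However, each cell is being compared with itself. A solution that destroys this fluorophore will do so in a fixed endothelial cell or a fixed neuron. Use the reporter-only vector, hold the imaging settings constant, subtract background, and calculate the fraction of signal retained.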